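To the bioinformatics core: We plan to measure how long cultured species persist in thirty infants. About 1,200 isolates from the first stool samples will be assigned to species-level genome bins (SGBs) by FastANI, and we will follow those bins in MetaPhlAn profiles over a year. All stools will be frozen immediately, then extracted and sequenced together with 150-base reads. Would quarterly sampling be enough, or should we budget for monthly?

Batch drift would normally be our first worry in a year-long series, but processing everything together takes care of that.

What the schedule does depend on is that you identify each organism with one test and search for it afterwards with another. If the tests have different rules for naming it, the search fails in the same way on every occasion, and looking more often cannot help.

Your first test uses whole-genome identity and your second uses marker genes. For most gut bins they coincide, but some bins are reported wholesale under another SGB, even when the database release is the same. A species that stays all year could appear never to have established, or be given another bin's time course.

Choose monthly sampling if you need to time losses to within a month or so, but under either schedule, book a label check with us before the analysis. We will take random genomes from every assigned bin, starting with three to five as a working choice, and all genomes that fail the cutoffs of 94% identity and 30% aligned fraction. From each we will simulate 150-base reads at tenfold coverage and run your exact MetaPhlAn setup. Bins that unanimously return another label will take it, mixed bins will be profiled in full, and failed genomes will be recovered under whatever SGB the profiler assigns. If an isolate cannot be detected from its own simulated reads, we will enter its abundance as unknown rather than zero.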